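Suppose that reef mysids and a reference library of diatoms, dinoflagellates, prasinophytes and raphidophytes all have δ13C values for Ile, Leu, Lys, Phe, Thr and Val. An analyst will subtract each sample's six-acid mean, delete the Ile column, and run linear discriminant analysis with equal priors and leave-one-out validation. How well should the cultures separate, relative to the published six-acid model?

The model appears to have lost a predictor, and a distinction that rests on one predictor can vanish with it. Indeed, when isoleucine goes unmeasured, diatoms and prasinophytes overlap, although omitting Lys leaves all four groups distinct. Such a collapse requires that information actually be lost.

Here none is. Ile enters each sample's mean before its column is deleted, and the six centred values sum to zero. Centred Ile is therefore exactly the negative of the sum of the remaining five, and the discriminant functions can still draw on it.

The analyst should expect the full model's separation, including that of diatoms from prasinophytes. The analysis can go ahead on the five remaining columns, with the mysids centred and trimmed in the same way.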